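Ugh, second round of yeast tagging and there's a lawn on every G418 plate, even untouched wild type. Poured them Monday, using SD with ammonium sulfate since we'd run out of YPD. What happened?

The ammonium sulfate is almost certainly the culprit. G418 works poorly in standard SD, where high ammonium sulfate and low pH reduce its activity, so even wild type grows through it.

Use YPD with 200 µg/ml G418 if you can borrow some. Otherwise, per liter, use 1.7 g yeast nitrogen base without amino acids or ammonium sulfate, 1 g monosodium glutamate, 20 g glucose, 20 g agar and your strain's supplements. Check the nitrogen base label, since many versions already contain ammonium sulfate. Add G418 to 200 µg/ml active drug once the agar has cooled to about 55 °C.

Before transforming again, streak wild type and a known kanMX strain on the new plates. Only the kanMX strain should grow after two days. If wild type still grows, make fresh G418 stock and test 200 to 500 µg/ml, including an independent sensitive strain in case your parent already carries kanMX.

You may be able to rescue this round by replica plating the lawns onto working plates, since any real transformants should still be in there. Replica plate again if the background is heavy, then streak for single colonies and confirm the tag by junction PCR. For a fresh transformation, allow three to four hours of recovery without drug so the cells can express resistance before selection.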